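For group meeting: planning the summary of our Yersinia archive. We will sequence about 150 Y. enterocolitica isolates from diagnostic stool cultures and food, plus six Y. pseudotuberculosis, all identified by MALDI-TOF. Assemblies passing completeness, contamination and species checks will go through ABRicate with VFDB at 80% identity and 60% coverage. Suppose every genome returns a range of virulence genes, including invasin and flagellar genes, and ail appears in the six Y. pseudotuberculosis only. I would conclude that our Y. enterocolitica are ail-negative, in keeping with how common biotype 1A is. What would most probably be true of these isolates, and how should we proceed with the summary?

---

What went into this archive? Food isolates are often biotype 1A, and so are many stool isolates. But diagnostic stools also commonly yield pathogenic types such as 4/O:3 and 2/O:9, which carry ail. Zero among 150 would surprise me.

Could the gene have vanished in storage? The virulence plasmid is easily lost, but ail is chromosomal. Could assembly have dropped it? That might happen occasionally, but hardly in every carrier after quality checks. The species checks also make misidentification unlikely.

So where else could a real ail gene disappear? ABRicate compares nucleotides and discards hits below the cutoff. Its VFDB set holds representative sequences, rather than every species' version. The ail genes of Y. enterocolitica and Y. pseudotuberculosis are substantially diverged, plausibly enough to fall below 80% identity. The Y. pestis version is nearly identical to that of Y. pseudotuberculosis. If the reference comes from either of those two, I would expect exactly this pattern. I have not seen which entry your installation holds.

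Don't the six positives validate the search? They show only that it finds their own version. Invasin and flagellar hits do not help either. Each has its own reference, and those genes also occur in biotype 1A.

I think the archive is most probably a mixture of true ail-negative 1A isolates and ail-positive pathogenic isolates that the screen missed. I cannot infer the proportions from this output.

I would hold the ail-negative conclusion and rerun the assemblies against a Y. enterocolitica ail sequence, with the strain 8081 genome as a positive control. I would also assign lineages by core-genome typing, so that calling 1A does not rest on one missing hit. Until then, the summary should list ail status as unresolved.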